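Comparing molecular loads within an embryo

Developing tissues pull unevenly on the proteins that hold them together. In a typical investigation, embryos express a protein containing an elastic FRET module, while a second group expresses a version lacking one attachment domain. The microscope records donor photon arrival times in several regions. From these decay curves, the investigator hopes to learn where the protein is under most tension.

Begin by isolating the donor's signal. Fit two exponentials to the entire field, treating the faster as probable autofluorescence. Hold that lifetime constant in local fits and retain the slower one, since blending them biases readings downward.

The decisive task is validating the reference. Tension lengthens donor lifetime, so the truncated protein ordinarily reads shorter. Yet nesprin-2G and NEMP1 controls can read longer in mouse embryos, making simple subtraction suggest negative tension. This exception rests on narrow evidence, so examine each new system in four ways.

1. Rank the sensor, truncated and donor-only means. Donor-only should be longest, and it marks only zero FRET.
2. Confirm that truncation preserves localisation.
3. Confirm that the control is uniform between regions. Shifts shared with the sensor suggest an artefact.
4. Perturb the intact sensor. Rho-kinase inhibition should shorten its lifetime, while stretch may raise its mean or widen its distribution.

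Accept a well-localised, uniform control as baseline only if it lies below the sensor and relaxation narrows the gap. In either case, base conclusions on the same sensor across regions, with embryos as replicates.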